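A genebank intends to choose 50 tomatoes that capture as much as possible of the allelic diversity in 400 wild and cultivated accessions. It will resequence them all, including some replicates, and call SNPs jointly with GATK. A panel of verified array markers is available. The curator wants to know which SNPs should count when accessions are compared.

Each call comes from aligned reads and carries measures of their quality. Variant recalibration learns how those measures are distributed at trusted sites, then scores other sites by resemblance. Array verification involves none of these reads, and around a tenth of verified markers can fail sequencing filters. Trusting the whole panel therefore puts poor calls among the examples of good ones.

This suggests requiring both kinds of evidence. The training and truth set becomes the panel sites in the raw calls, minus any with QD < 2, FS > 60, MQ < 40 or SOR > 3. Assign it a 95% prior, so Q = −10 log10(1 − 0.95) ≈ 13, and recalibrate the raw SNPs at the 99.9% tranche. In part of the tomato genome at least, contested SNPs then cluster accessions more like a high-coverage, hard-filtered benchmark, though a gain for the entire callset has not been shown.

A core collection must preserve real diversity, so also train on the whole panel at those settings. Compare replicate concordance for added and shared SNPs, matched for frequency and missingness. Count the additions only if they are numerous, equally concordant and confirmed by spot validation in divergent accessions. Otherwise, choose the 50 from the cleaned result.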